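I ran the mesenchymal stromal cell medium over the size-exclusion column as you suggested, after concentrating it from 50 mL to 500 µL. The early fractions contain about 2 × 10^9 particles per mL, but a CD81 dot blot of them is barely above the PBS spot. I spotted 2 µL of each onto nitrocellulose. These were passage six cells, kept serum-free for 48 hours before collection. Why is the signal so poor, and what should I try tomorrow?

Most likely you spotted too little. Your 2 µL held only 4 million particles, and blots often need 100 million or more.

Tomorrow, pool the early fractions and concentrate about 20-fold, then build up 5 to 10 µL in repeated 1 µL spots, drying between them. Alternatively, load 100 to 200 µL unconcentrated with a vacuum manifold. Avoid reducing agents, which destroy many CD81 epitopes.

Spot nonreduced cell lysate and your pre-column concentrate alongside. Blank lysate points to the antibody or detection, so check species reactivity and reagents. Positive concentrate with blank fractions suggests dilution or loss, so test later fractions too.

If only the lysate works, try CD63 or a more sensitive capture ELISA, since some counted particles may be debris from serum starvation.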